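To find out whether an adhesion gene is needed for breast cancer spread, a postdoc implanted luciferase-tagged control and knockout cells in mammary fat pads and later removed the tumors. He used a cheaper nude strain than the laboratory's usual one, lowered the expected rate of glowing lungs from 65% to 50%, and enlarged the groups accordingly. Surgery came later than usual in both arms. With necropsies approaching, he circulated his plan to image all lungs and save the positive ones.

Discounting the old rate and adding mice is the customary precaution, but it assumes the camera will still see most metastases. A different host can have equally frequent deposits that all fall below detection. The delayed surgeries are a warning of this, and discarding dark lungs could throw away the entire answer.

He should declare histology the primary endpoint now and fix every lung after imaging. Regularly spaced hematoxylin and eosin sections should be scored separately for presence, number and size of foci. Uncertain foci need a human tumor marker, and negative lungs need extra levels, with denser sampling if those reveal tumor.

He should also recalculate power using histological incidence, ideally estimated from about ten control-cell mice. If that is near 60%, detecting a halving takes about 42 evaluable animals per group at 80% power and two-sided 5% significance.

This concern comes from limited sarcoma work, and findings elsewhere are inconsistent. He can check it in his breast model by counting how many tumor-bearing lungs the camera caught.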